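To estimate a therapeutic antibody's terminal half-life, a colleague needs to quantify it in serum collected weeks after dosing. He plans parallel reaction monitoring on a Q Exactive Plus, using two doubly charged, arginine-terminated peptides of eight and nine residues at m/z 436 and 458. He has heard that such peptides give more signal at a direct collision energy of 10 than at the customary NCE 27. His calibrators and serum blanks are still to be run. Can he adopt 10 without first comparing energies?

Yes. Direct energy 10 is the right default for these targets. On a Q Exactive Plus, doubly charged peptides of 7-9 residues with a terminal arginine, near m/z 415-460, usually produce the most fragment signal at 10-12. Often their signal simply decreases as the energy rises from the minimum. Both of his peptides fit that description in every respect, and NCE 27, nominally equivalent to about 21-22, is too high for them.

The choice matters most for the late samples. They contain the least antibody and define the terminal slope, so giving away signal could push the points he needs below his quantification limit.

An individual peptide may do somewhat better at 12 or, occasionally, in NCE mode. If he wants that last improvement, he can step upward by 2 until signal falls and run a separate NCE series, but adopting 10 need not wait for this. His blanks and calibrators will serve for the ordinary checks of interference and working range.

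He should set both peptides to direct energy 10 and calibrate there.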